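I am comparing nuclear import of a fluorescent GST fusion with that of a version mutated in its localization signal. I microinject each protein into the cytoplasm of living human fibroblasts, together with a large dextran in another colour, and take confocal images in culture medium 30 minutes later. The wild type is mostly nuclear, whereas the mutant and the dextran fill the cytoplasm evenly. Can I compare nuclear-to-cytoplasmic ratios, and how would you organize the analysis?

Yes, the ordinary ratio suits this experiment. Cytoplasmic signal becomes misleading in digitonin-permeabilized preparations, where cargo can stick to the remnants of the cell and persist through washes. That is where 0.01% Triton X-100 in the transport mix can help. Your cells are alive and retain their cytosol, so the fluorescence outside the nucleus is the pool you intend to measure. Keep your medium as it is, without detergent.

Use the dextran image to identify injected cells, and reject any with dextran in the nucleus, since that suggests a misplaced injection or a broken envelope. Exclude dividing or visibly injured cells too.

In a plane through the middle of each nucleus, measure mean cargo intensity in the nucleoplasm and in nearby cytoplasm, avoiding the injection site. Subtract the corresponding values from uninjected cells, then divide nuclear by cytoplasmic intensity.

Collect at least 30 cells per protein with the same timing and unsaturated settings, and repeat on separate days. A consistently lower ratio for the mutant supports a role for that signal in import.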